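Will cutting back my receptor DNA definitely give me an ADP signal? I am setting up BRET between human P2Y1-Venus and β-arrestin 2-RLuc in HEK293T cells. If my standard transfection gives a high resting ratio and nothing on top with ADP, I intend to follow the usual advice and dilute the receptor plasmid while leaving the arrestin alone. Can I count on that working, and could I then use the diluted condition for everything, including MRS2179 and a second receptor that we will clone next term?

For ADP with that pair in those cells, yes, expect a response to appear. Plentiful P2Y1 has recruited arrestin before you add anything, and lowering expression uncovers the agonist's effect. What you cannot count on is recovering its full size, or guessing the best DNA amount.

So screen your standard amount, a tenth and a hundredth, with arrestin plasmid fixed and donor luminescence checked for constancy. Include arrestin-only cells. Read each level 15 minutes after vehicle, 10 µM ADP or 10 µM MRS2179. Vehicle against arrestin alone gives the baseline, and ligand against vehicle gives the response. You want to see MRS2179 pull the high baseline down and ADP produce a rise as receptor falls.

One condition will not serve for everything. MRS2179 is an inverse agonist and needs a raised baseline, so expect to lose its response at low expression. Your second receptor needs its own check, with a raised arrestin baseline as the warning sign.

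For P2Y1, run agonists at the dilution with the clearest reproducible rise, and run MRS2179 at your standard amount.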